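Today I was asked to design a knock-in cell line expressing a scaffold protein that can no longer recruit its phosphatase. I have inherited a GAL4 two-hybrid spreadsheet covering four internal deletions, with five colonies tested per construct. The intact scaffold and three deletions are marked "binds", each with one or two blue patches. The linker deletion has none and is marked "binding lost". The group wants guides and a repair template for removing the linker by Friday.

My whole design would rest on five blank patches. Even the intact scaffold fails in most colonies, and real binding can show in as few as 5–20%. If the linker deletion still responded at 20%, I would see five blanks with probability 0.8^5, about one time in three. I could spend months removing the wrong region.

I will hold the order and measure the intact scaffold's fraction first. Then I will patch about 100 individual colonies per deletion, or more if that fraction is very low, with equal numbers of both empty-vector controls. Pooling would erase the number I need. Each colony goes onto plasmid-selection and reporter plates, and on day four I will count blue growers among viable picks.

Any deletion that exceeds its controls by Fisher's exact test, and does so again after retransformation, still interacts. Zero in 100 would mean "not detected", with an upper bound near 3%. I don't know how general this patchiness is, and fractions aren't affinities, so I want a pull-down before choosing the edit.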